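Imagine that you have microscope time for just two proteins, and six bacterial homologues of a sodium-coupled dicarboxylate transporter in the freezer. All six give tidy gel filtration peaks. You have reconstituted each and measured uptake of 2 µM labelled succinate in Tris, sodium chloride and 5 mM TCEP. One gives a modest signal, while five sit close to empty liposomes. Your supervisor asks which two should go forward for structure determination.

Most people would rank the rates and drop the silent proteins, reasoning that a shared buffer makes the comparison fair. But that ranking may only reveal which homologue best tolerates the buffer.

Ask what these proteins recognise. They appear to need two carboxylates at the right spacing. TCEP offers three on flexible arms, and its spare bulk may simply face the water. With 2,500 molecules of it for every succinate, even feeble binding could push uptake down to background. Whenever a millimolar ingredient carries the groups by which your substrate binds, presume it inhibits until you show otherwise.

So postpone the shortlist. Assay every homologue with no reductant, with 0.5 mM and 5 mM TCEP, and with 5 mM β-mercaptoethanol. Hold final pH, sodium and potassium constant, and subtract empty liposomes. Low TCEP and mercaptoethanol are likely to be tolerated, although that expectation comes from a single transporter. Pick a buffer that lowers nobody's initial rate, and rank the six in that. Your best candidate may be among the five you nearly abandoned.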